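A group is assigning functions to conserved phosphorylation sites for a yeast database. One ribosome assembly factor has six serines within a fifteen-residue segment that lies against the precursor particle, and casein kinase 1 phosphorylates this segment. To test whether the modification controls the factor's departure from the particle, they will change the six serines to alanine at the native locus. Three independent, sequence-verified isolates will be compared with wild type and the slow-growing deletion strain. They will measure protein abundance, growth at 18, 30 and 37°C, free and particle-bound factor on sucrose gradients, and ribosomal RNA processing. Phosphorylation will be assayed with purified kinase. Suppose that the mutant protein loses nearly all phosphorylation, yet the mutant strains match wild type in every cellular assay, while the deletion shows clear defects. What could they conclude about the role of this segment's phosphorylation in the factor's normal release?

Three verified isolates at the native locus make a stray suppressor or an expression artefact unlikely, especially with normal protein abundance. The deletion shows that the assays can detect loss of the factor, and growth at 18°C gives assembly defects, which are often cold sensitive, a fair chance to appear. A modest delay could escape steady-state measurements, but I would accept that the mutant factor leaves the particle well enough. The kinase assay also indicates that the main target sites are gone, although it cannot exclude other sites being used in cells.

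Does the mutant leave for the same reason as the normal protein? That inference needs alanine to behave like unphosphorylated serine, which is reasonable in a loop exposed to solvent. This segment, however, lies against the particle, where serine hydroxyls may form hydrogen bonds with RNA or protein. Six substitutions in fifteen residues could remove several contacts and change the segment's preferred shape.

If phosphorylation normally releases the factor by loosening those contacts, the alanines may have loosened them already. The mutant would bind through its other surfaces, do its job and depart without needing the kinase. Growth and RNA processing would be normal. The gradients argue against a severe binding defect, but they could look normal too, provided recruitment remained efficient and departure still waited on another maturation step. I would then get the same results whether phosphorylation was irrelevant or was the usual trigger and had been bypassed. The deletion cannot separate these possibilities, because it has no factor to release.

I cannot tell from these facts which explanation holds. I would record that the six serines are dispensable for growth and assembly under the conditions tested, and leave their role in normal release unassigned. Before going further, I would compare release from isolated wild-type and mutant particles with active and inactive kinase. If only the wild-type factor needs active kinase to leave, the mutation has bypassed the very control it was meant to test.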